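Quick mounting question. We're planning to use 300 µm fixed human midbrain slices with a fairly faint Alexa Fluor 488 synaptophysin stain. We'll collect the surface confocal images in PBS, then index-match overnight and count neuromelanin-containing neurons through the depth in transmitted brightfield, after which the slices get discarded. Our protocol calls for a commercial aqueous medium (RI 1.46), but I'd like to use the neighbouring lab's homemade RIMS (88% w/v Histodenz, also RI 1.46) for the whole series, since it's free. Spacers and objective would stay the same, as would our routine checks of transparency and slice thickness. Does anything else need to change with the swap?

Two signals have to survive long enough to be recorded, and they are read at different stages. The faint Alexa Fluor 488 stain is imaged in PBS, before the tissue meets either mounting medium. A homemade medium might lack antifade or alter fluorescence overnight, but by then the synaptophysin images are already saved. Nothing later depends on that dye.

Neuromelanin does pass through the medium, so it could affect the count by dissolving, bleaching or moving out of its cells. It is, however, a highly insoluble pigment held in granules within fixed neurons. RIMS is essentially buffered iohexol, usually with a little mild detergent and preservative, and it contains neither the strong oxidant nor the strong alkali needed to destroy the pigment. An overnight soak should leave it in place.

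The pigment must next be seen through 300 µm of tissue. Its brightfield contrast comes mainly from absorption, which persists when index matching reduces the surrounding scatter. Both media are aqueous and have an index of 1.46, so the same objective and spacers should give essentially the same aberration and focal depth scaling. Equal index does not guarantee equal penetration, particularly in myelinated human midbrain, but overnight is a reasonable time for a small solute to diffuse through this thickness. Incomplete clearing would show in the existing transparency check.

The visible neurons then become a count. Swelling or shrinkage could change their spacing without changing their number, and the routine thickness measurement would reveal an appreciable distortion. Because the whole series will use RIMS, no difference between media can be confounded with a difference between specimens. Slow crystallisation, microbial growth and deterioration in storage matter for archived mounts, whereas these slices are discarded after counting.

The fluorescence is therefore recorded before the swap can affect it, and the pigment should be indifferent to it. Use the neighbouring lab's RIMS for the whole series, with the rest of the protocol unchanged.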